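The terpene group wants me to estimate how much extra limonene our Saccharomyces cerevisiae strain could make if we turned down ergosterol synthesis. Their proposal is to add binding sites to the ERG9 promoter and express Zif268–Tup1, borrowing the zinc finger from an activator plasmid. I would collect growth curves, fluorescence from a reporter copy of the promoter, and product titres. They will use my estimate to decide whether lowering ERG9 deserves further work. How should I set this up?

The usual move is to swap the activation domain for a corepressor and attribute whatever follows to the target gene. The flaw is that Zif268–Tup1 can itself wreck growth in this yeast, even at moderate expression. I could wait over a week for a pickable colony, blame sterol shortage, and wrongly tell the group to give up on ERG9. My money is on the fusion landing elsewhere in the genome and turning off genes the cells need. I have a much weaker hunch about its nine-base site, since protein abundance could matter instead.

TetR–Tup1 allows normal colony growth, so I'll build on that.

First, I'll put TetR–Tup1 on a centromeric plasmid. My first try will be the HAC1 promoter for the repressor and four tet operators in the target.

Second, I'll transform a strain whose ERG9 promoter is untouched, alongside empty vector, and compare colonies at three days. That checks the repressor separately from the effect of lowering sterol synthesis.

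Third, I'll measure the operator-bearing ERG9 reporter with and without repressor, subtract background, and take the ratio. A TEF1 target drops more than 100-fold, but I need the number for this promoter.

Fourth, I'll look at individual cells. With this repressor on a plasmid, a bit under a tenth stay brighter. They might be losing the plasmid, or just making less repressor. I'll also check that 50 µM tetracycline brings the whole population back.

Fifth, I'll put the operators at ERG9 itself, keeping tetracycline present during construction because the cells need that gene. Then I'll compare growth and limonene per unit biomass across decreasing doses, with an empty-vector strain carrying the same edited promoter at each dose.

I'll base the estimate on that TetR–Tup1 comparison and leave Zif268 out of the design.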